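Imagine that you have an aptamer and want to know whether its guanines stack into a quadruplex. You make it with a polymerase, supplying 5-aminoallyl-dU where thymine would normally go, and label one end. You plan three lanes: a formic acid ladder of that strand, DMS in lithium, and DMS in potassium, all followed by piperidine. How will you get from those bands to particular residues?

You have learned that a band in both the ladder and the DMS lane means guanine. In this enzymatically made aptamer, aminoallyl-dU gives that signature too. The mechanism is unknown, but the strand is cut there in both reactions. Count one such band as a purine, and everything above it gets the wrong number.

So start from the sequence and circle the modified positions. Your ladder represents A, G and aminoallyl-dU, while your DMS lanes represent G and aminoallyl-dU. Keep the circled positions separate, and ask only of the guanines whether potassium protects them.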